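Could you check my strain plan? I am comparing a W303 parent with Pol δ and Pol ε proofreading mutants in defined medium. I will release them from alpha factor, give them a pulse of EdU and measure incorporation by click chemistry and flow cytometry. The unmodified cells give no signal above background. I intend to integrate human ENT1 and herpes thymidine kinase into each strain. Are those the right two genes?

Yes, build the strains as planned. A transporter plus one kinase becomes a poor choice when the aim is sensitivity to araA and araC. On defined medium lacking thiamine, adenine, uracil and leucine, those drugs are limited mainly by their first phosphorylation, so human adenosine kinase plus deoxycytidine kinase suffices.

Your compound is EdU, a thymidine analogue. Herpes thymidine kinase activates it, and ENT1 provides efficient uptake. Integrate the same cassette at the same locus in all three strains, include a sample without EdU, and run your time course.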